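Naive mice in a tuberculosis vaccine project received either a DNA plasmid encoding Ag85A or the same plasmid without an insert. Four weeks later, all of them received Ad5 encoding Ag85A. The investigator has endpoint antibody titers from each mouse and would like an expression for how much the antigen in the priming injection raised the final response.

Subtract the empty-plasmid group's mean log titer from the primed group's. To see why this suffices, build each mean from its sources.

Let m be the mean log10 titer after Ad5 vaccine alone, p any effect of the plasmid backbone, and a the further effect of encoding antigen in that plasmid. Controls average m + p, and primed mice average m + p + a. Their difference is a, the quantity requested, and 10^a is the fold change.

Trouble arises when controls receive empty Ad5 before an Ad5 vaccine. Anti-vector immunity then adds a term that is usually negative for antibodies and CD8 cells, so the difference exaggerates the prime's total benefit. That term's size and even its sign differ among laboratories, so check it against a buffer-first arm, outcome by outcome, whenever you give Ad5 twice.

Here the first injection was plasmid DNA. Both groups met Ad5 only once, at the boost, so no such term enters. Report a with an ordinary two-sample confidence interval, using the groups already in hand.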